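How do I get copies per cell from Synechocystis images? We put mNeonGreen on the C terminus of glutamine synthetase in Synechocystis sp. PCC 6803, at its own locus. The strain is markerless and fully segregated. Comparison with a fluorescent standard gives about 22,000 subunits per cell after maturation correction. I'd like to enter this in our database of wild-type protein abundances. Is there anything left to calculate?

Yes, you still need to convert from your edited strain to wild type. Tagging can reduce the amount of a protein despite intact regulatory sequences, and a fluorescent standard cannot reveal that.

Use wild-type copies = 22,000/r, with r being the fusion's abundance relative to the untagged protein's.

In Synechococcus elongatus with C-terminal mNeonGreen-3xFLAG, the working assumption is that about half is lost, so counts get doubled. Even there the rule is tentative, and in yeast most proteins seem to escape a clear decrease. Your species and construct differ, so determine r yourself.

Grow the parent and the fusion strain in parallel, with around four replicates of each. Submit whole-cell lysates for mass spectrometry, normalize to the bulk proteome, and take the tagged-to-parent ratio of shared glutamine synthetase peptides. Don't normalize to an interacting protein, which may decline as well. Also blot for free mNeonGreen, which would raise your count.

Until then, label the entry as fusion copies in the tagged strain. If r proved to be 0.5, the wild-type entry would be 44,000.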